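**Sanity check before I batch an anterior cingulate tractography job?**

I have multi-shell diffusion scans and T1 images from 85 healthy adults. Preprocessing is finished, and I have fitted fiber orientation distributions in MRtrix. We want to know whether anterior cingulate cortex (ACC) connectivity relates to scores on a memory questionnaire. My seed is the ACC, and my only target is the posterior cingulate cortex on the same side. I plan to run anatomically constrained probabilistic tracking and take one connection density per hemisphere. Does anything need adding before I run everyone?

**Best answer**

Your plan is fine, and you can track on the distributions as they are.

ACC seeds do cause trouble when the target is the insula or ventrolateral prefrontal cortex. Those fibers must travel sideways across the cingulum, forceps minor and anterior thalamic radiation. These large front-to-back bundles dominate the orientation distributions in deep frontal white matter and divert streamlines, so real connections go missing. The remedy there is to divide each direction's amplitude by its across-participant standard deviation within the crossing region before tracking, although that is untested with multi-tissue deconvolution.

Your target, however, is the posterior cingulate. The route to it runs along the cingulum, so the dominant orientation is the very one you want to follow. You have no weak lateral pathway to rescue, and reweighting could draw streamlines away from the correct bundle.

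I would proceed like this:

1. Check each person's T1-to-diffusion alignment and tissue segmentation, since these determine where streamlines may start and stop.
2. Define both cingulate regions in the same way for everyone, and seed at the ACC's gray–white interface.
3. Run anatomically constrained probabilistic tracking on the unmodified distributions, with the same seeding rule, step size, angle limit and cutoff throughout.
4. Keep the streamlines that end in the posterior cingulate on the same side.
5. View them in several people. They should arch backward above the corpus callosum, within the cingulum. Exclude any that stray into the other hemisphere.
6. Calculate density with one consistent normalization, such as the fraction of seeds launched that reach the target.
7. Relate that measure to the memory scores, accounting for age and head motion, and remember that it is not an axon count.

Revisit the crossing problem only if you later add lateral targets and find that streamlines rarely reach them.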